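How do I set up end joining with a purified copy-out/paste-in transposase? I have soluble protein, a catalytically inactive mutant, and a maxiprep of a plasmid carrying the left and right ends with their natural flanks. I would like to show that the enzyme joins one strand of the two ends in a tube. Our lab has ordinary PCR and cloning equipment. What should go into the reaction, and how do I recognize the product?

The choice that matters most is to linearize the donor before adding enzyme. Using the maxiprep directly is tempting, because supercoiling helps several other transposases pair their ends. Here it can make active protein look dead, even protein that prefers a supercoiled target during integration.

1. Cut the plasmid once in the backbone, preserving both ends and their flanks. Confirm the digest and clean up the DNA. Cutting only after the reaction will not do.
2. Make this your main donor, and run an equal amount of supercoiled donor beside it. Compare these before changing metals or temperature.
3. Include your inactive mutant and a linear donor with only one end as controls.
4. Begin with submicromolar protein, since a few micromolar may aggregate without DNA. Choose the incubation time from a time course.
5. Stop the reactions, and linearize the supercoiled sample to guard against amplification bias.
6. Run PCR with primers facing outward through the ends. Joining is usually too inefficient here to count on seeing it directly.
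7. Look for a product whose length is the left primer-to-end distance plus the right primer-to-end distance plus a short spacer, which is 6–8 base pairs for ISCth4.
8. Clone the band and screen a few dozen colonies, because true junctions may be a minority. Match each spacer to the donor flanks. The end whose flank supplied it was the one attacked, and either end can be the attacker.
9. If you find no junctions, test the protein by integrating precleaved end oligonucleotides into supercoiled target. Include the whole subterminal binding site, since ends below about 25 base pairs may work poorly.

The topology advice rests on endpoint PCR with one enzyme and one donor, and it may not extend to other transposases or to cells. To measure the effect and separate relaxation from free DNA ends, compare linear, relaxed circular and supercoiled donors by quantitative PCR.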